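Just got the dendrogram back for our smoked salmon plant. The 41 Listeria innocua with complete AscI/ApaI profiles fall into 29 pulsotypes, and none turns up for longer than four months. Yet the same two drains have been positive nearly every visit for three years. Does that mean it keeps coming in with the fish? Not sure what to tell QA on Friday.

Not necessarily. First find out how many isolates didn't give complete profiles, and where they came from. Some L. innocua clones give good AscI patterns but consistently fail with ApaI. A resident like that would never reach a dendrogram requiring both, leaving only the passing strains on view.

I'd check these possibilities in order:

1. The resident was left out. Ask the lab for every isolate from those drains, with dates and gel images, including failures. Recluster everything with a good AscI pattern on AscI alone, and look for types spanning six months or more. Repeat failed ApaI digests once from fresh plugs, beside a control known to cut with ApaI. Smears often clear with 50 µM thiourea in the running buffer. If only ApaI fails again and the control works, keep the isolate under its AscI type as "ApaI non-typeable".
2. The resident was missed in sampling. Forty-one isolates over three years is thin, and enrichment can favour one strain over another. Swab deep in both drains after cleaning and before production, and type three to five colonies per sample.
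3. One strain has been split into several pulsotypes. Gaining or losing a phage or plasmid can shift a few bands, so rerun similar drain patterns side by side.
4. It really does keep arriving. This becomes the best explanation if nearly everything was typed and the patterns are clearly different. To implicate the fish, sample incoming lots and look for matching types. Drains that are negative after cleaning and positive during production would also fit, although they could be catching runoff from contaminated equipment.

If it remains unclear, or a match rests on AscI alone, sequence eight to twelve drain isolates spanning the three years, including any that failed PFGE. Shared failure doesn't prove they are one strain.

On Friday I'd say: "The isolates we could fully type are diverse, but we haven't ruled out a resident strain or shown that the fish is the source. We are checking for isolates left out of the comparison and resampling." Recommend stripping, inspecting and deep cleaning both drains now, swabbing first, because conditions that support L. innocua also suit L. monocytogenes.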